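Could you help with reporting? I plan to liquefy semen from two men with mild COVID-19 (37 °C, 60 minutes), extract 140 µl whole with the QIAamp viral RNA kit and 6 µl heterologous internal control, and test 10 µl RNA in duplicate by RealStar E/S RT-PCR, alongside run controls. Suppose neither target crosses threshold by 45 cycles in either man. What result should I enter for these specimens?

A negative RT-PCR result is meaningful only if RNA could have been recovered and amplified from the specimen. Semen is viscous and rich in protein, nucleases and polyamines, so poor extraction or carried-over inhibitors could conceal virus. However, liquefaction reduces viscosity, guanidinium lysis inactivates nucleases, and the column washes remove most inhibitors. More decisively, the heterologous control, added to the lysis buffer or lysate, passes through the same extraction and reaction. Interference strong enough to hide a substantial viral load would delay or abolish its signal. A control Ct close to that of the negative extraction control leaves room only for small losses, which matter near the detection limit.

The control does not cover the preceding hour at 37 °C. Free RNA could degrade during that time, but RNA inside virions or cells is largely protected, so routine liquefaction is unlikely to erase a clear positive.

Sampling sets the remaining limit. Assuming a 60 µl eluate, each reaction represents about 23 µl of semen. Reliable detection at roughly ten copies per reaction would correspond to roughly 400 copies per ml before extraction losses. This is an estimate and should not be quoted as a validated limit.

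Provided the internal and run controls pass, the entry for each specimen should be "SARS-CoV-2 RNA not detected in whole semen (E and S targets negative in duplicate through 45 cycles; internal control valid)." Target Ct values should be recorded as undetermined. A specimen whose internal control failed would instead be invalid and need re-extraction.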